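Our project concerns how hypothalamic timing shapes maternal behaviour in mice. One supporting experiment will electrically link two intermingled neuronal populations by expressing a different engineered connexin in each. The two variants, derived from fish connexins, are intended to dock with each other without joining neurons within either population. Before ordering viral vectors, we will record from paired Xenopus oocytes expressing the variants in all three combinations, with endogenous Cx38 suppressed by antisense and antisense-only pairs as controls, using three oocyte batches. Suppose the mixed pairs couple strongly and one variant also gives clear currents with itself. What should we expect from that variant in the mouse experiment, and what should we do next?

I first need to decide whether the self-coupling is real. Residual Cx38 is an unlikely explanation if the antisense-only pairs are silent, and agreement across three batches would dispose of an odd frog. Provided these are junctional currents, I accept that the variant can dock with itself in oocytes. If it did so in the hypothalamus, it could synchronize cells within one population and alter the very timing under study. I can't count on anatomy to prevent that, since intermingled neurons probably contact their own kind too.

But how far does the oocyte result carry? Oocyte pairs are good at showing that a channel can form. They are loaded with RNA, pressed together over a large area and kept at around 18°C, and even inefficient docking can produce a clear current. Mouse neurons have small contacts and mammalian protein processing, and they run at 37°C. Connexin folding, trafficking and turnover all depend on temperature and host cell. A fish-derived protein with a deliberately altered docking surface could form marginal junctions in a cool oocyte that never accumulate in a warm neuron. Whether this one behaves that way is a guess, and the same differences could also weaken the mixed junction I want.

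So self-coupling in the mouse is a real risk, but I haven't established it well enough to justify redesigning the variant. More oocytes would leave the same gap, while ordering vectors now would put an ambiguous tool into a slow behavioural experiment. Paired mammalian cells would address temperature and host together, at a cost proportionate to a supporting experiment.

I would hold the vector order and repeat the three combinations by dual patch clamp in coupling-deficient mammalian cells, such as N2A, grown and recorded at 37°C, with untransfected pairs for background. If mixed pairs couple while self-pairs stay at background at comparable expression, I would order the vectors. If self-coupling persists, I would expect it in the mouse too and replace that variant.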